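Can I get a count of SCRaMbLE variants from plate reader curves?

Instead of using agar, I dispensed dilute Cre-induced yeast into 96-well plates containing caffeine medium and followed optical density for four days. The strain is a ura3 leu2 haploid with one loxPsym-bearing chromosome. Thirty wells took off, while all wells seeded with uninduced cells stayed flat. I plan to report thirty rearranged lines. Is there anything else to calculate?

Best answer: Yes, you still need the fraction that are actually rearranged. Flat control curves tie growth to the induction treatment, but they cannot tell you which cells grew in the treated wells. Cre harms many of the cells it acts on, giving those that escape an advantage in liquid just as on agar. Be prepared for half or more to be unchanged. That is a loose expectation from limited experience on solid medium, so get your own number.

Streak out randomly chosen positive wells and take one random colony from each. Test these with primers flanking loxPsym sites, and send some PCR-negative clones for sequencing. Add the PCR-positive fraction, p, to (1 − p)q, where q is the proportion of sequenced negatives with a rearrangement. Give both sample sizes, because a q based on a few genomes is very uncertain.

When you rerun this, build in a reporter that Cre flips from URA3 to LEU2 expression using wild-type loxP sites, which do not recombine with loxPsym. Fill the wells with caffeine medium lacking leucine. Growth will then demand inherited evidence of Cre activity as well as tolerance. This enriches strongly for rearranged lines, though you should still genotype them.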